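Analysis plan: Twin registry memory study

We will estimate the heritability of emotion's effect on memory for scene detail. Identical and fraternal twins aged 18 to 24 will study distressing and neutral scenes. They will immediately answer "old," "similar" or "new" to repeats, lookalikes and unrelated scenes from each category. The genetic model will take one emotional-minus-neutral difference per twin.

That difference can change sign with scoring. Among young adults tested immediately on scenes, "similar" scoring favors emotional material and "new" scoring favors neutral material. Which better captures discrimination remains open.

For each twin and category, we will calculate the "similar" rate for lookalikes minus unrelated scenes, and the "new" rate for lookalikes minus repeats. We will model and report both emotional-minus-neutral differences. If their directions conflict, we will describe the effect as dependent on scoring. Before calling it heritable discrimination, we will try original-versus-lookalike forced choices with fresh pictures.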